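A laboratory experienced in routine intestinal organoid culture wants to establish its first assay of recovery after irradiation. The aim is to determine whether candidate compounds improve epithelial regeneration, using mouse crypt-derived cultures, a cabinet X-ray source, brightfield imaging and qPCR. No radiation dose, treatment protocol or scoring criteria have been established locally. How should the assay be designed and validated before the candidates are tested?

Build the assay around regrowth after passaging, at a dose that leaves about 30 to 50% of control regrowth. Damaged organoids can look intact for days, so replating is a better test of regeneration than appearance.

1. Standardise the cultures. Use one gut segment, a narrow passage range and one matrix lot, with about 100 fragments per 20 µL dome in ENR. Irradiate two or three days after splitting. Omit Wnt, CHIR99021 and Y-27632, which can mask effects.
2. Have the dose rate measured at the plate position, then fix the voltage, filtration, shelf and medium volume. Give sham plates equal time outside the incubator.
3. Test 0, 2, 4, 6, 8 and 10 Gy with four to six wells each. The working dose will probably fall around 4 to 6 Gy.
4. Image the same domes before irradiation and daily afterwards. On day four, passage each well at an identical ratio and count organoids five days later, normalising to the starting count as the primary endpoint.
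5. Score blind using written criteria and example images. A survivor has a bright, intact epithelium and is growing. Record area and budding separately, because swelling can mimic growth.
6. Collect parallel wells for qPCR, measuring Cdkn1a at about 6 hours for damage, Clu and Ly6a at 48 to 72 hours for repair, and Lgr5, Olfm4 and Mki67 on day four for recovery. Confirm that two reference genes stay stable.
7. Establish a positive control, trying CHIR99021 at 3 µM or IL-22 at 1 to 5 ng/mL. Proceed once injury and rescue reproduce in cultures from three mice, ideally with replicate CVs below 20%. Treat the mouse as the biological replicate, and use this variability to set sample size and the hit threshold.

Add candidates 24 hours after irradiation to test regeneration, since pretreatment tests protection, and wash them out at passage. Include unirradiated treated wells to reveal general growth effects. If fragment counts prove too noisy, replate equal numbers of live single cells with Wnt and Y-27632 in every group.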